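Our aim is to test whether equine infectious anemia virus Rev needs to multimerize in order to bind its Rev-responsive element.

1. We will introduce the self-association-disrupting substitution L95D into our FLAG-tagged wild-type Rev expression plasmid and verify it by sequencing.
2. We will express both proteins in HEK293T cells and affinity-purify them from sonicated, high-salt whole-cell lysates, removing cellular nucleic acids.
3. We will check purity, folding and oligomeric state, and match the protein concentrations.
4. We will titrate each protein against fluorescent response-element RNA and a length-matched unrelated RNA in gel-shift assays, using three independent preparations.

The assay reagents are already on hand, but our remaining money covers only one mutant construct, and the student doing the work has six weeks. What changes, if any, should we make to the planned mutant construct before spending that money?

The comparison rests on two purified proteins that differ at one residue, so I am looking for anything that would stop L95D from reaching the binding reaction in a usable state. Disrupting self-association could alter how Rev distributes between nucleus and cytoplasm. That would matter in an export assay or a nuclear extract, but sonicated, high-salt whole-cell lysates should recover it from either compartment. I see no reason to add a localization signal.

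A gel shift appears whenever something holds the fluorescent RNA long enough to slow it, so I next wonder whether the preparations could mislead. Cellular RNA left on Rev could block binding or bridge monomers into apparent multimers, but step 2 removes it. A contaminating host protein or general stickiness could produce a shift, which the purity check and unrelated RNA address. HEK293T cells also have no Rev of their own to partner the mutant. FLAG is acidic, but it is the same on both proteins and is not expected to dimerize, whereas switching to a tag such as GST could restore the very association being tested.

The substitution itself gives me more pause. Replacing leucine with aspartate could destabilize the protein or fail to abolish assembly, although step 3 tests both. Its negative charge might also weaken RNA contact directly, and a monomer might bind briefly but fall off in the gel. I would therefore read a lost shift from folded, monomeric protein as support for multimerization being needed for stable binding, short of proof. Retained specific binding would argue against a need for preformed multimers. Another substitution would carry its own ambiguity, and a gentler one could leave assembly intact, wasting the only construct and much of the six weeks.

I am fairly confident that no redesign would use the money better. I would make L95D in the existing FLAG-tagged plasmid exactly as planned.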